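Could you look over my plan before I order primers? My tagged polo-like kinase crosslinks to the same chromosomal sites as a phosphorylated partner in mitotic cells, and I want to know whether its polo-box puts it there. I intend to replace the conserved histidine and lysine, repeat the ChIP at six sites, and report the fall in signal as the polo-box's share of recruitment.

Add an allele that disrupts the peptide-binding cleft, modelled on yeast Cdc5 W517F/V518A/L530A, and keep a repressible wild-type copy for growth. Your substitutions remove only the phosphate contacts, so they could badly underestimate that share. In Cdc5 they spare at least half the signal at cohesin, although nearly all of it requires docking.

Other kinases and partners may behave differently, so run both mutants together at matched protein levels, with the wild-type copy off. Subtract untagged background, and base your estimate on what the cleft mutant loses.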